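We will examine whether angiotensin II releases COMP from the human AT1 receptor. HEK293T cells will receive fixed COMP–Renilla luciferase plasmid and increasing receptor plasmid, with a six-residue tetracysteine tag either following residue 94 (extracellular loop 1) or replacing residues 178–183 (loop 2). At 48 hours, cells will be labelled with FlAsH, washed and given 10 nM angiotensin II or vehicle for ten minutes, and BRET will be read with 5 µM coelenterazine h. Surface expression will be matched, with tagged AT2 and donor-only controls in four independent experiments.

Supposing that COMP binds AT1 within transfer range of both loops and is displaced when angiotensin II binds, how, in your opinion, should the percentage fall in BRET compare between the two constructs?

The obvious expectation is a similar percentage fall with both constructs. Their starting BRET may differ with distance and orientation, but displacing the same fraction of COMP should remove the same fraction of specific signal.

That requires both tagged receptors to bind angiotensin II comparably. However, residues 178–183 include Cys180, which forms the conserved disulfide to Cys101 at the top of helix 3, and this stretch of loop 2 also contacts the peptide. Replacing it with CCPGCC removes both the native anchor and part of the binding site, and the tag's cysteines are unlikely to restore that geometry. With a normal affinity of roughly 1 nM, even a hundredfold loss would cut occupancy at 10 nM from about 90% to 10%. Matching surface expression cannot correct this.

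I therefore expect little or no fall with the loop 2 construct, and a larger one with loop 1, provided that insertion is tolerated. The difference would reflect receptor damage and should not be read as COMP remaining attached to loop 2 in normal AT1. Move the tag to preserve Cys180 and its neighbours, and confirm angiotensin II potency for both labelled constructs against wild type.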